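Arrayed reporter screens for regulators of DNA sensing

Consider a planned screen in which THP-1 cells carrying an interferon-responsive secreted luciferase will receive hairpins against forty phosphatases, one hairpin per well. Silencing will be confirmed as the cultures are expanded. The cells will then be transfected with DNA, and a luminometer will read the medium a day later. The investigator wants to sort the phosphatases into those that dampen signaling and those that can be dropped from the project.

Dropping a gene requires evidence that it remained silenced during the assay, which neither luminescence nor an earlier validation supplies. In tamoxifen-resistant breast cancer cells, 24 hours of transfected poly(dA:dT) restores shRNA-depleted FGFR1 mRNA, partly in T47D and entirely in MCF7. Control-hairpin cells show no change, so checking them alone would miss it. The effect is unproven for other targets and cell types, and a harvest measurement is the place to start.

Include mock and stimulated wells for every hairpin, including the control. When the medium is sampled, lyse the cells beneath it and keep the RNA. For each apparent negative, measure the target by RT-qPCR and calculate, separately for each treatment:

Fraction remaining = normalized target in knockdown cells ÷ normalized target in control cells.

A fraction that stays equally low supports the usual reading. If it rises with stimulation, blot for the protein across the response period and add a delivery-reagent-only group. Should protein return, a knockout or acute inhibitor is the first thing to try. Keep these genes on the list as unresolved.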